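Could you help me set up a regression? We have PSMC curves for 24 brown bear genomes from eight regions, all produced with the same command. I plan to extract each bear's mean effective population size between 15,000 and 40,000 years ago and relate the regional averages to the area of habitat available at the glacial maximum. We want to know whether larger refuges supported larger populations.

Splitting PSMC's first interval can erase a false recent peak in one genome and create one in another, so identical commands may inflate some of your means. Before regressing, run every bear with `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. Never skip the first, because both split fits can share an artifact. For each bear, take the mean from the curve whose single intervals tower least over their neighbors, without penalizing broad rises. Treat persistent spikes as unresolved. The smoothest fit may still be wrong, so confirm regional differences under one shared pattern and with SMC++.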